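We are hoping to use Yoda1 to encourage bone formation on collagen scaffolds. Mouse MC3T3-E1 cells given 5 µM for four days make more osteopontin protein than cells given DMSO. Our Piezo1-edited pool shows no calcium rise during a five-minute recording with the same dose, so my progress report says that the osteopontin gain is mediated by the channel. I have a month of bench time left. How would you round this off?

Your edited cells were watched for five minutes, but your claim concerns four days. Losing Piezo1 often removes Yoda1 effects even that late, yet prolonged exposure may also act through other routes. Published outcomes differ, so you need to check on your own scaffolds.

Spend the month measuring osteopontin in edited and scrambled-guide cells side by side. Use several doses, time-matched DMSO and at least three independent runs, with an early RNA harvest. Compare baselines, genotype the pool and recheck calcium loss at each passage and the highest dose. Make sure that ATP and an unrelated osteogenic stimulus still work.

For every readout, divide the log fold change over DMSO in edited cells by that in controls. A value near zero supports your sentence, while a value near one indicates little dependence. Report its uncertainty, distrust it if controls respond weakly, and test the genotype-by-treatment interaction matched by run. Confirm with siRNA.

Claim only the share that disappears. Any remainder could come from functional cells in the pool, so calling it off-target must wait for validated null clones.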